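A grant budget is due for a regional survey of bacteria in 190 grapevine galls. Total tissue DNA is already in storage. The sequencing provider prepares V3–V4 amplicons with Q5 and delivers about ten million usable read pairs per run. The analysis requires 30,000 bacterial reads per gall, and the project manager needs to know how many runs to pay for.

A run yields R pairs, of which a fraction f is bacterial. Each sample needs D bacterial reads with pooling margin s, so capacity is N = R × f / (D × s).

The budget thus hinges on f, which standard primers leave tiny because they copy host organelles. Placing a single chloroplast mismatch at the reverse primer's 3′ terminus stalls extension and can remove almost all chloroplast product without blockers. Yet a proofreader such as Q5 should be expected to cut off the unpaired base, sending f back down. Specify a phosphorothioate bond between the two terminal bases in the initial order, or request non-proofreading Taq.

Experience is inconsistent, and an unexplained exception in galls is no basis for a budget. Pilot both primer versions on representative extracts. Only with suppression demonstrated is 30–90% bacterial a reasonable provisional range, leaving mainly mitochondrial reads.

Set f to the lowest pilot value. If that is 0.3 and s is 1.5, N is about 66, so 190 galls need three runs, plus the pilot.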